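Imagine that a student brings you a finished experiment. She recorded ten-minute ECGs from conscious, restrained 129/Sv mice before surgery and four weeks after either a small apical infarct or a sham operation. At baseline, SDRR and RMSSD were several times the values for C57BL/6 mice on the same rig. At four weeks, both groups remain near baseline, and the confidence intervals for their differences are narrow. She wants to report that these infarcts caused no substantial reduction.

When should you distrust a negative result like this? You should worry when the animals had almost no variability to begin with. That happens in restrained C57BL/6 mice, where even extensive damage may leave the numbers flat. The usual remedy is a C57BL/6 × 129 F1, which offers three to four times the starting variability and a fall of around 60–80%, although you must plan on losing about half after infarction. The picture varies from one laboratory to another, so always inspect baselines from your own setup.

Now look at hers. These mice had ample variability under the very conditions she used, and a substantial decline had room to appear. She has no reason to repeat the work in hybrids.

She should finish in the ordinary way, checking beat detection, comparing the groups with adjustment for baseline, and reporting each difference with its confidence interval. She should also give infarct sizes and any deaths. Her conclusion stands for these small infarcts, in the surviving mice, at four weeks.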